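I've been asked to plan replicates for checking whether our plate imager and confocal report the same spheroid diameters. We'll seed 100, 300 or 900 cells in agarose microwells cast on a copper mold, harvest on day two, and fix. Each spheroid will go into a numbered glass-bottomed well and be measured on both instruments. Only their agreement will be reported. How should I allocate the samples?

Those three size classes are named for what goes in, and a rough passage can keep some of an input from reaching its destination. Drawing copper out of agarose can leave walls that hold something like 10–50% of the cells, most of them beyond day two, polished mold or not. My "300-cell" spheroids may well start smaller, and vary between castings.

To mislead me, that shortfall would have to enter the comparison. But each spheroid is compared with itself, after leaving its microwell. One that began with 180 cells presents the same diameter to both instruments, and cell number appears nowhere in the calculation.

I'll use the ordinary paired design, with no wall counts. I'll start with fifteen spheroids per class, and plot each pair's difference against its mean diameter.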